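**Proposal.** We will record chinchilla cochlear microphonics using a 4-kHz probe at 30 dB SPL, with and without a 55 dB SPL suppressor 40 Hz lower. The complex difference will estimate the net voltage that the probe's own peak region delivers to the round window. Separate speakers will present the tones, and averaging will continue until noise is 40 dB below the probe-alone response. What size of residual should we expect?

**Review.** This measurement adds sources with different timing, and such sums can be far smaller than the activity behind them. Around the traveling-wave peak, neighboring hair cell currents largely cancel. Anyone seeking a strong index of local hair cell health would get more signal with a suppressor about an octave above the probe.

Here, though, the stated quantity is the peak region's net voltage at the electrode. Whatever cancels is properly excluded from it, and a suppressor an octave higher would sample a different region. The near-frequency suppressor is the appropriate tool. Expect a residual about 18 dB below the probe-alone response, varying with exact frequency, and thus roughly 20 dB above the planned noise floor. Proceed as written.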